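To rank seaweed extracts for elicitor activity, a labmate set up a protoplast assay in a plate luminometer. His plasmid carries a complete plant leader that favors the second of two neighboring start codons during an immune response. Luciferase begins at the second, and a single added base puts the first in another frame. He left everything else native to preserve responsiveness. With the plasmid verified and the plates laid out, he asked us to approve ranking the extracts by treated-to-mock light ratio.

We recommended rebuilding the junction first. Some ribosomes pass the first start even in resting cells, and changing its frame does nothing to catch them. The luciferase they make inflates the mock reading, compresses the ratios and can hide weak extracts.

His caution about native sequence is understandable, but a leader can remain inducible with a strengthened first start and foreign sequence after it. He should install an adenine-rich Kozak context with a purine at −3 before that start, and also lengthen the gap by five histidine codons. Neither edit should be trusted alone. The finished gap is the native length plus 15 plus his one base, and it must not be a multiple of three. He should rule out accidental starts and any decoy-frame stop before luciferase, which could permit reinitiation.

Fifteen nucleotides is a starting value drawn from one leader. A pilot plate should therefore carry his current plasmid, each edit separately, both together, and in-frame positive controls, all with and without a known elicitor. He should look for low resting light that rises while the transcript stays level.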